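In C. elegans, the choice of germline TIR1 line can decide whether giving auxin to mothers lowers a protein in their hatchlings. For the ribosomal protein RPS-26, tagged with an auxin-inducible degron and GFP, sun-1p::TIR1 lowers hatchling levels and slows early growth. A gld-1p::TIR1 line leaves hatchling levels unchanged, even when mothers are raised on 1 mM auxin. Treating germline drivers as interchangeable can therefore cost you an experiment in which the offspring are never depleted.

One possible explanation is that gld-1p acts in the distal germline, whereas sun-1p acts through to the early embryo. Alternatively, that gld-1p line may simply make too little TIR1. Neither explanation is established.

Use sun-1p::TIR1. Raise well-fed mothers at 25°C without auxin until L4, then move them to plates with 250 µM auxin (IAA) for 24 hours before collecting embryos. Let the embryos hatch without auxin. Use untreated mothers of the same strain as controls, because ribosomal tags slightly reduce body size.

Measure GFP per pixel at hatching, and expect a drop of roughly a tenth, as after maternal dietary restriction. Titrating auxin against this signal is a workable way to adjust the drop. Measure growth early, because protein levels and growth largely recover during L1. A workable approach is to image individuals every 10 minutes and calculate growth from about 2.5 to 6 hours after hatching.

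To keep another driver, treat it and a sun-1p line as above, each with untreated controls. Measure GFP in many fresh hatchlings and maternal distal germlines. If sun-1p fails, check the auxin and degron. If your driver depletes hatchlings, keep it. Otherwise, retry at 1 mM, and switch to sun-1p if hatchlings remain unchanged. Strong distal depletion with normal hatchlings points to place or timing. No depletion anywhere suggests weak TIR1, and a slight distal dip fits either explanation.

This difference is known only for RPS-26, with one line per driver and different auxin regimens, so gld-1p may still work with other insertions or targets. Ubiquitous eft-3p::TIR1 also lowers hatchling RPS-26, using 500 µM auxin for 24 hours from L4. It slows growth less, possibly because it is partly silenced in the germline. The sun-1p method does not distinguish reduced maternal loading from degradation in the embryo.

For depletion across the treated animal's soma, standard eft-3p::TIR1 remains appropriate. To test how a maternal somatic tissue affects offspring, use that tissue's driver, again with same-strain untreated controls. To make larvae hatch with less RPS-26, start with sun-1p and confirm the drop in hatchlings before interpreting their growth.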